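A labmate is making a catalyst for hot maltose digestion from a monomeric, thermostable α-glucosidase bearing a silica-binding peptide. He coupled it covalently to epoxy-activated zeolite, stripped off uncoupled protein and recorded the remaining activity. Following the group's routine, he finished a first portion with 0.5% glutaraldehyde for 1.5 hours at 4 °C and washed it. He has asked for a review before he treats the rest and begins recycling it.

The usual mild treatment with 0.5% glutaraldehyde has a flaw when a reversible peptide is all that holds an enzyme on bare zeolite. With no surface amines available, the proteins must be joined into a network, and a short, cold reaction can leave about half the activity removable. Such preparations can need around 10%.

Here, however, the enzyme was already covalently coupled through epoxy groups. It is also a monomer, so there are no unattached subunits to shed. Retention does not depend on a glutaraldehyde network, and raising the dose would risk clumping and lost activity to solve a problem he does not have. He can continue with the routine as follows.

1. He should wash the coupled particles in 50 mM phosphate, pH 6, and save a portion without glutaraldehyde for comparison.
2. He should prepare fresh reagent in the hood, calculating stock volume as final volume × desired concentration ÷ stock concentration. For 500 µL at 0.5%, that means 10 µL of 25% stock and 490 µL of buffer.
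3. Each 5 mg of solid should receive 100 µL, turn on a rotator for 1.5 hours at 4 °C, and then have three 500 µL buffer washes.
4. He should assay equal amounts of solid before and after treatment. A decline would suggest inactivation or slower substrate access, and would be no reason to add more crosslinker.
5. He should run treated and untreated portions through successive maltose digestions at the working temperature, recovering the solids carefully each time. Checking that a particle-free supernatant produces no further glucose provides the normal confirmation that the catalyst stays on its carrier.

Both portions should retain their enzyme, since both are covalently anchored. Whether the finishing treatment extends this enzyme's working life is something the reuse measurements will show. Nothing in his preparation calls for a higher concentration.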